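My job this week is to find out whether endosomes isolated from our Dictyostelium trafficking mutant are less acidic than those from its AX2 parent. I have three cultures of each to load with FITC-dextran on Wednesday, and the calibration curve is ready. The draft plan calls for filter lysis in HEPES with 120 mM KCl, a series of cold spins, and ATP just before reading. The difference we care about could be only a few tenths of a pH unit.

I must replace the KCl with 210 mM sucrose before breaking any cells. Monovalent ions above about 25 mM can make these vesicles aggregate and turn less acidic, probably by trading their protons for outside cations. Both strains could drift toward neutral, hiding a real difference, and that last-minute ATP may not bring them back.

Alongside the sucrose I will put 20 mM HEPES free acid, 6 mM each of K₂SO₄ and NaCl, and 1 mM each of MgCl₂ and fresh dithiothreitol. Titrating to pH 7.3 with Tris avoids extra potassium or sodium.

Both strains will stay in this solution through lysis, clearing and a ten-minute spin at 20,000×g, with no density gradient. I will take up the pellets in it, adding 1 mM ATP and 10 mg/ml bovine serum albumin, and read immediately. An aliquot with 2 µM nigericin will show what a collapsed gradient looks like.

Not every lab finds this salt sensitivity, so on Tuesday I will compare AX2 vesicles in both buffers at matched osmolarity, recording pH and clumps.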